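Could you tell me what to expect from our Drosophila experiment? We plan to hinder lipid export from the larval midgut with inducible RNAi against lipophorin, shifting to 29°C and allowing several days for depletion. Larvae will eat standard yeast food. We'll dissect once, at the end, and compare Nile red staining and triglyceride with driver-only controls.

One reading after days of induction does make me ask whether the difference could fade first. It happens with T cell receptors, where a weak one can match a strong one overnight because the activation marker levels off.

For that to mislead you, something must close the gap while you wait. With dominant-negative dynamin, something does: gut droplets accumulate within 3–6 hours and are strongly reduced by 24, perhaps because uptake fails too. Those larvae need harvesting at about 6 hours.

You, however, are depleting lipophorin, the lipid carrier, and that causes sustained retention. Expect large, abundant droplets and more triglyceride than in controls. Keep your long induction and single dissection, treat both genotypes identically, and normalise triglyceride to polar lipid as usual.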